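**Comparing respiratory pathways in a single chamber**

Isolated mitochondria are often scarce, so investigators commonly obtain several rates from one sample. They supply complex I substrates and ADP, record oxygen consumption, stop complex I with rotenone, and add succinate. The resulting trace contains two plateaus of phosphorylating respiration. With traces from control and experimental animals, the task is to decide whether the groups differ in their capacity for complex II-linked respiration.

The usual approach is to choose any convenient complex I substrates and trust rotenone to cancel their influence. Its flaw is that rotenone leaves aspartate aminotransferase working:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Oxaloacetate strongly inhibits succinate dehydrogenase. Glutamate draws it down, and α-ketoglutarate promotes its formation. In brain mitochondria, an α-ketoglutarate start can leave only about three fifths of the succinate rate, or less, and erase a group difference of roughly a fifth. The traces may nevertheless be reproducible and well coupled. Oxaloacetate is the probable rather than proven cause, and the effect may differ in other tissues and protocols.

The first step of the procedure therefore matters most.

1. Begin with 10 mM glutamate and 2 mM malate. Leave α-ketoglutarate out.
2. Supply 2 mM ADP and 10 mM pyruvate, and measure complex I-linked respiration.
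3. Introduce about 1.5 µM rotenone, then 10 mM succinate, and measure the steady rate. Establish by titration that both doses are sufficient.
4. Add atractyloside to measure non-phosphorylating respiration.
5. Examine α-ketoglutarate in a separate aliquot of each preparation. Fractional suppression is 1 − A/G, where A and G are the succinate rates with α-ketoglutarate and glutamate. Compare the groups in both backgrounds. Never apply a common correction factor, since groups may be suppressed unequally.
6. Verify the outcome with another glutamate-containing sequence, such as succinate before rotenone.

Examine absolute rates alongside respiratory control ratios, because a ratio hides a parallel fall in its two terms. A defect confined to succinate oxidation should raise the ratio of complex I-linked to complex II-linked respiration while leaving complex I-linked and complex IV rates intact. Only a direct assay can assign it to the enzyme.

Where only α-ketoglutarate runs exist, describe them as succinate-supported respiration with α-ketoglutarate, malate and rotenone, and acknowledge possible masking. A claim of similar capacity must await glutamate runs, which may or may not separate the groups.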